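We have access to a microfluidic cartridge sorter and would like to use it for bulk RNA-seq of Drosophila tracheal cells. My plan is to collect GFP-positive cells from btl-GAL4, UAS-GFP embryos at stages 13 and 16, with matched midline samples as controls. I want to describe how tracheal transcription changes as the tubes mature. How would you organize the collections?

Begin by finding out what the sorter delivers at each stage. With btl-enh-RFP-moe in pooled stage 11–16 embryos, sorting raises trachealess only about twofold and leaves abundant RNA from tissues other than trachea and midline. That is established for one protocol with amplified RNA on microarrays, so your driver and instrument need their own test. A changing tissue mixture could look like maturation, even with midline controls.

1. At both stages, gate against embryo cells lacking GFP and collect small replicates.
2. Use qPCR to compare sorted cells with input for specific tracheal, midline, amnioserosa, lateral ectoderm, endoderm and mesoderm markers. Each must be easy to detect in the input.
3. Require strong tracheal enrichment and near loss of every other marker apart from midline.
4. If either stage falls short, try a more tracheal-specific label with a stricter gate and clump exclusion. The benefit is unproven, so test again.

Make libraries only from a setup that passes at both stages, and sequence the midline controls alongside them.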